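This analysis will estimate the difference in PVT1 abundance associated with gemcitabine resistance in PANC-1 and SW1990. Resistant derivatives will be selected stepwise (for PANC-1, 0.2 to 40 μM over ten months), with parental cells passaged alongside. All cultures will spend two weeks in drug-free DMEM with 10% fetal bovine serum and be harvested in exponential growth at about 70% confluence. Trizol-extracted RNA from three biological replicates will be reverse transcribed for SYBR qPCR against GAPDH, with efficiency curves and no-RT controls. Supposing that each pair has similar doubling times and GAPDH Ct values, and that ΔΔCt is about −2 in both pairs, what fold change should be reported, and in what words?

A ΔΔCt of −2, calculated as resistant minus parental, corresponds to 2², or about fourfold more PVT1, with amplification efficiencies near 100%. Similar GAPDH Ct values support using it as the reference.

This reading could mislead if PVT1 varied through the cell cycle and resistant cultures simply held more cells in a high-expressing phase. However, even if PVT1 were present in only one phase, that phase's share would have to roughly quadruple, for example from 20% to 80%. Such a shift is implausible in exponentially growing cultures with similar doubling times, harvested at the same confluence. Two weeks without gemcitabine also allows acute S-phase arrest to pass.

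The fourfold reading therefore holds. Each line's estimate will be given with a confidence interval calculated from the biological replicates on the ΔCt scale, and the report will read: “PVT1 abundance, normalised to GAPDH, was approximately fourfold higher in gemcitabine-resistant PANC-1 and SW1990 cells than in their respective parental cells after two weeks in drug-free medium.”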